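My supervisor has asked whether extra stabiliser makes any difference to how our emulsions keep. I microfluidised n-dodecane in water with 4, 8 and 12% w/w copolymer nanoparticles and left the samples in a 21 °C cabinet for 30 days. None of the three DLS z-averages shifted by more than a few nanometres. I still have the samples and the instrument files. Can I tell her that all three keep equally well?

A z-average comes from fitting the combined flicker of light scattered by droplets of every size. In emulsions like yours, it can come out nearly identical after the distribution has widened or split in two, so your three samples may have aged quite differently. Look hardest at the 12% sample, since higher loadings give smaller droplets and more free particles and tend to coarsen faster.

Today, reopen the files and compare first and last polydispersities. A distinct increase points to broadening.

Then remake the formulations and compare them with the stored ones by analytical centrifugation, which separates sizes by creaming speed. Apply d = √[18ηv/(Δρa)], inserting aqueous viscosity η, speed v, density difference Δρ and centrifugal acceleration a. Overlay the volume-weighted cumulative curves and look for greater width, a larger mean or a second population, beyond the variation between replicate preparations. Follow the new batches weekly to confirm any trend.

For now, tell her that the z-averages were steady but can miss ripening, so you cannot yet rank the loadings.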